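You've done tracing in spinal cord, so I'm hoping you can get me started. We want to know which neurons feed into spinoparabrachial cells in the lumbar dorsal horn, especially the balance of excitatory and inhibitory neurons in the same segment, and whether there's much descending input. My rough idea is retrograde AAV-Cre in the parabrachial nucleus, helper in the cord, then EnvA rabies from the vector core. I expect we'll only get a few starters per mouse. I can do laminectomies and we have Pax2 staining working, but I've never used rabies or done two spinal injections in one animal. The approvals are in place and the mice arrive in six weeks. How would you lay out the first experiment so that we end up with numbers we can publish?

Your design is sensible, but I'd pilot it with controls first, because leaky TVA produces rabies-labelled, tag-negative cells exactly where you want to count local inputs. With few starters, these could rival the real ones.

- Order a Cre-dependent helper with oG and the less sensitive TVA66T, which reduces that background. Meanwhile, practise parabrachial targeting and repeat spinal surgery with dye.
- Inject about 300 nl of AAVretro-Cre into the lateral parabrachial nucleus, and helper into the contralateral lumbar dorsal horn (two or three 200 nl injections, 200 to 300 microns deep).
- Three weeks later, inject about 500 nl of rabies, then perfuse after seven days. Injecting between vertebrae initially limits scarring, and a photograph of the vessels helps you find the site.
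- Use four experimental mice, four without Cre and two without G. The last pair shows how much labelling occurs without spread. Match batches, doses and survival time, since labelling accumulates.

Count every lumbar section, immunostaining the helper tag so that starters aren't scored as inputs. Pair Pax2 with Lmx1b, since Pax2-negative cells aren't necessarily excitatory. Report proportions per mouse alongside starter numbers, aiming eventually for six to eight animals.

Give raw and no-Cre local counts, and their mean difference. Before claiming that either cell type dominates, subtract the highest no-Cre total from both that type's count and the local total, and see whether its majority holds. Report mice that don't exceed that control as locally indistinguishable from background.

Section the brain too, especially the rostral ventromedial medulla, locus coeruleus and sensorimotor cortex. These counts need no subtraction if control brains are clean. Sparse labelling won't establish that descending input is weak, as rabies can miss monoaminergic inputs. If spread is poor overall, try CVS-N2c rabies with its matching G.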